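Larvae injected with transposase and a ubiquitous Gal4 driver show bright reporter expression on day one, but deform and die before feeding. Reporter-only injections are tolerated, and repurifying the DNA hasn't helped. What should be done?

The likeliest cause is toxicity from sustained, ubiquitous Gal4. Switch to the much better tolerated QF-VPR with a QUAS reporter, or make Gal4 tissue-specific or inducible. Gal4's DNA-binding domain appears largely responsible, so gentler versions such as Gal4FF or KalTA4 may still fail.

If you need ubiquitous Gal4, try about 1, 3 and 10 pg, keeping reporter and transposase constant, though no dose may work. Include driver-only and reporter-only groups, both with transposase and matched for total DNA. Deformities with the driver alone implicate Gal4, while deaths in both suggest DNA load. If only the combination kills, reduce the reporter, which is probably being overexpressed.

Titrate QF-VPR too. Choose the dose by survival and swim bladder inflation at day 5, and raise moderately fluorescent larvae, since the brightest are likeliest to die. For stable lines, prefer tissue-specific or inducible expression with either activator.

If you only need widespread labelling, drive the reporter directly from ubi.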